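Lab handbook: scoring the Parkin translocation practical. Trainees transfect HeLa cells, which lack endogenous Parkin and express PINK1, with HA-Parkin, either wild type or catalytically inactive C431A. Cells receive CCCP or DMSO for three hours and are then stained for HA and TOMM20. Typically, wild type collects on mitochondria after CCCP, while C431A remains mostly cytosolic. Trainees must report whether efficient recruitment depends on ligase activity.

Score the slides as usual and take the difference at face value.

1. Read the construct map first. A self-associating tag, such as dimeric GST or oligomeric Ash, can carry inactive Parkin onto depolarized mitochondria, probably because each molecule bound to phospho-ubiquitin brings partners along. These constructs carry only HA, which does not self-associate, so that problem is absent and no retagging is needed.
2. Confirm that wild type moves after CCCP and stays diffuse in DMSO. This shows that depolarization and PINK1 signaling worked.
3. Compare cells with similar HA staining, so that expression differences do not explain the result.
4. Score over 100 cells per condition in each of three experiments, because cells and transfections vary. Report the percentage with Parkin enriched on TOMM20-positive structures.
5. If C431A is recruited poorly, conclude that efficient recruitment requires catalysis under these conditions. Active Parkin deposits ubiquitin, which PINK1 phosphorylates to create more docking sites. The mutant cannot drive that feedback and has only the scarce initial phospho-ubiquitin to bind.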